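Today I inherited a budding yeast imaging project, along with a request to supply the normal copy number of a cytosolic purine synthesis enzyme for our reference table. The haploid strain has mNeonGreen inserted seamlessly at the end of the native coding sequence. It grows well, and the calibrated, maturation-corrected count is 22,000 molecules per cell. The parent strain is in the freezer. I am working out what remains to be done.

My count describes the fusion, and seamless editing does not guarantee normal abundance. I need wild-type copies = 22,000 / r, where r is the tagged level divided by the untagged level.

If this were Synechococcus elongatus with C-terminal mNeonGreen-3xFLAG, I would expect to lose about half and would double the count, although that default has thin support. I cannot carry it over to yeast, where most proteins seem to tolerate tagging without a clear drop. Mine could still be an exception, and optical corrections would never show it.

Since this is a reference value, I will measure r. I will grow about four replicates of each strain under matched conditions and compare shared native peptides by whole-cell mass spectrometry. I will normalize to the bulk proteome, because a binding partner could decline with my enzyme and conceal the loss.

I will also blot for free fluorophore and check my final number against an absolute measurement from untagged yeast. Meanwhile, the table will say that 22,000 refers to tagged cells.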